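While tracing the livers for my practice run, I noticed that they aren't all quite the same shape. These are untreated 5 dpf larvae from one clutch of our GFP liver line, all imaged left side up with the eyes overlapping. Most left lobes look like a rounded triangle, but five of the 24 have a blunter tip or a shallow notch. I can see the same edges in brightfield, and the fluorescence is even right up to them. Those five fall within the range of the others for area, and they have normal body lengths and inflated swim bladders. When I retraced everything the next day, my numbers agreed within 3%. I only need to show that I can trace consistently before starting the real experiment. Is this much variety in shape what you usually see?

Yes, that much variety is normal at 5 dpf. The left lobe is still growing and molding itself around the gut, swim bladder and remaining yolk, so blunter tips and shallow notches turn up even among healthy siblings. Your five have ordinary areas, come from well-developed larvae and show the same edges in brightfield, so you are tracing real outlines.

Agreement within 3% on a different day shows the consistency you were after. Keep all 24 in the set, save the outlines with a notched example as your reference, and start the real experiment with the same orientation and settings.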